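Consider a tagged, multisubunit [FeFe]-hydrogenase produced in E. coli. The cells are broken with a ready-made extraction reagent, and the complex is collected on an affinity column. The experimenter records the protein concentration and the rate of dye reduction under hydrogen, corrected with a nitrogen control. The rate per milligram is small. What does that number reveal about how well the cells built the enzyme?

Let k be the specific activity of fully functional enzyme, p the purity, m the fraction matured in the cells, and s the fraction of activity surviving preparation. The protein assay counts working and dead molecules alike, so the measured specific activity is approximately

A = k × p × m × s.

Reading low A as poor maturation assumes that s is near one. Column binding cannot establish this, because inactive enzyme keeps its tag, and detergent protocols can lower s by more than an order of magnitude.

Splitting one pellet fixes k and m. At equal purity, it follows that

A(sonicated) / A(detergent) = s(sonicated) / s(detergent).

Therefore, disrupt one half with chilled sonication pulses and the other with detergent. Supply both with 1 mM DTT, plus 2 mM FMN for a flavoprotein. Use nitrogen-saturated buffers and argon flushing, which can be protection enough against oxygen. Purify and assay identically.

A ratio far above one locates a loss in extraction. If both halves improve, the additives or handling probably mattered. Evidence favouring sonication is limited to one complex, and some hydrogenases tolerate detergent. The same ratio can test buffers with and without fresh dithionite.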